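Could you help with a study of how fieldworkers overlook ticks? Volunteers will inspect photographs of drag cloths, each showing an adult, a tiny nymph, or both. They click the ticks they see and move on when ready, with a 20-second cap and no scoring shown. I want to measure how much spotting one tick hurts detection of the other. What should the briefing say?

Most people would start with the truth: "Every cloth has one or two ticks." That promise keeps volunteers hunting until their first find, then lets them leave. Lone-tick accuracy climbs while finding both barely changes, so the apparent cost of a first find is exaggerated.

Say instead, "You may find zero, one or two ticks." Allow advancing without a click, and include some bare cloths to keep this honest. For each volunteer, calculate P(hit adult alone) × P(hit nymph alone) − P(hit both when paired). Evidence on wording is limited, so pilot it and confirm that people sometimes leave empty-handed before the cap.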